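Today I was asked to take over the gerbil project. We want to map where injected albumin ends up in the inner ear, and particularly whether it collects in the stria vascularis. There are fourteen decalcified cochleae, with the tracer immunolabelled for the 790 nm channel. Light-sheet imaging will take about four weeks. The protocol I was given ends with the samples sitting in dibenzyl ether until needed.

That last step worries me. Mouse cochleae left in dibenzyl ether past one to two weeks develop strial fluorescence at 647 and above all 790 nm, potentially stronger than real label. I would mistake that for accumulated albumin, and neither a durable dye nor subtracting nearby tissue would help. The timing is not established for gerbils, so I need both a precaution and a check.

I will try ethyl cinnamate, which keeps mouse background stable for several weeks. A pilot ear gets 20, 40, 60, 80 and 100% ethanol for an hour each, fresh absolute ethanol overnight, and at least a night in ethyl cinnamate. Larger ears may need longer. I will store it dark at room temperature and skip all rocking to spare the organ of Corti.

If leftover pigment obscures the tracer, I will return to dibenzyl ether, clearing only each booking's ears and imaging inside seven days.

Either way, controls without primary antibody will share the schedule. I will graph each region and channel against days stored, and set my limit before any strial rise.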